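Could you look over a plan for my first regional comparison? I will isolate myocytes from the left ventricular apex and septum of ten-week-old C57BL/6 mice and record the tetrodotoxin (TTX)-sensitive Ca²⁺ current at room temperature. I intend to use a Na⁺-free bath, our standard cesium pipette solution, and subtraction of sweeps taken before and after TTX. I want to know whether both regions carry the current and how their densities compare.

Change the pipette solution first, replacing Cs⁺ with impermeant N-methyl-D-glucamine (NMDG⁺). In your bath, Cs⁺ leaves the cell through Na⁺ channels while Ca²⁺ enters. TTX blocks both movements, so subtraction gives their sum. In mouse apex the efflux hides the inward current completely, and you would call a smaller current absent. NMDG⁺ is known to reveal it in these cells at your temperature.

1. Make the internal solution with 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, at pH 7.3. Do not substitute K⁺, which also flows outward.
2. Make the bath with 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4. Adjust both solutions with HCl/Tris base.
3. Hold at −100 mV, step to voltages from −90 to −25 mV, and repeat in 10 µM TTX.
4. Subtract the TTX sweeps from the controls and divide by cell capacitance.

Septal cells show inward current even with Cs⁺, but it may be underestimated, so give both regions the same NMDG⁺ solutions.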